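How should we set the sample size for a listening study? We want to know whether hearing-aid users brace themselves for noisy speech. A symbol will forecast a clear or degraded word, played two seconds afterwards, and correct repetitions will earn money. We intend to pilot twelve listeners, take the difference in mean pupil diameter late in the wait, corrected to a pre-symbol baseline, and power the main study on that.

A power calculation inherits the weaknesses of its outcome, and yours records how far a slow response has travelled when it may only just have set off. At that stage the distance is small even when the drive is strong. Referring it to a much earlier reading probably adds unrelated wandering too.

Your listeners can tell when the word will arrive, and probably summon their effort just beforehand. Diameter would then give you a small difference with a large spread. The calculation could demand far more volunteers than you need, or persuade you to abandon a real effect.

Base the study on dilation slope, which picks up this kind of preparation better than baseline-corrected size. Keep recording through word onset, and fit a least-squares line to each listener's cleaned condition averages from approximately −700 to +300 ms. No baseline subtraction is needed, as it leaves a slope unchanged. Those limits come from a visual task and are provisional, so use the pilot's combined trace to see where the final ramp starts, and check that a response to the sound isn't bending its end. Then preregister the window, with diameter as a secondary outcome. Calculate your numbers from the smallest slope difference you care about and the between-listener spread of that difference, allowing generously for the uncertainty of a twelve-person pilot.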